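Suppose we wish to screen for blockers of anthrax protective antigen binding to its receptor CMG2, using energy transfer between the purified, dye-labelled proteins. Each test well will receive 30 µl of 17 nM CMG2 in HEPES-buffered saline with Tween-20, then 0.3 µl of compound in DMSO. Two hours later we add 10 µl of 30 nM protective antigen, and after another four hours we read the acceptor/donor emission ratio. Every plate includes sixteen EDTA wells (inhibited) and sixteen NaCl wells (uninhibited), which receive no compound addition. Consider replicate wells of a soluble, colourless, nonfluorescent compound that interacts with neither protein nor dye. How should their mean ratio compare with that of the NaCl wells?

The compound wells contain DMSO and the NaCl wells do not, so the comparison includes any effect of the solvent. The amount is small, however: 0.3 µl gives about 1% during the preincubation and about 0.75% in the final 40.3 µl. To shift the ratio appreciably, that much DMSO would have to loosen the complex or change the emission of one dye relative to the other.

Neither is likely. Folded proteins generally tolerate 1% DMSO well, and it does not compete appreciably for the divalent metal ion on which this interaction depends. The final concentrations are about 13 nM CMG2 and 7.5 nM protective antigen, well above a dissociation constant of roughly 1 nM or less. Most of the protective antigen will therefore be bound, and even a twofold loss of affinity would alter that fraction only modestly. The dyes remain in a medium that is over 99% aqueous buffer, so their emission should barely change. The extra volume dilutes donor and acceptor equally, by less than 1%, which cancels in the ratio.

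The compound itself neither absorbs nor emits at the measuring wavelengths, and it leaves the proteins free to bind over the four hours. **Its mean ratio should be essentially the same as that of the NaCl wells**, within ordinary well-to-well scatter, and clearly above that of the EDTA wells. It will score at about 0% inhibition.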